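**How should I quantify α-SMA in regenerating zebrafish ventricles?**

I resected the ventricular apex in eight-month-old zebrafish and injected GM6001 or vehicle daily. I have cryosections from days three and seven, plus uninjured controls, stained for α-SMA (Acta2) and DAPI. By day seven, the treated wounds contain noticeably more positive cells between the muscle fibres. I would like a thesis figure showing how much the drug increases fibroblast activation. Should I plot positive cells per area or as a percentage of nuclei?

**Best answer**

Neither plot would measure fibroblast activation. After resection, zebrafish fibroblasts become more numerous and induce postnb and fn1a/b without a detectable rise in acta2. The extra interstitial Acta2+ cells under GM6001, meanwhile, lack a col1a2 fibroblast reporter. You could assign essentially your whole effect to the wrong cell type.

Establish whose signal it is first:

1. Use fish carrying a col1a2 or tcf21 reporter, remembering that tcf21 also labels epicardium. Co-stain for Acta2 and nuclei. Include an endothelial marker such as fli1a, because endocardium also transcribes col1a2 and pdgfra, and endothelial cells greatly outnumber fibroblasts.
2. Keep your uninjured controls and both treatment groups at both times.
3. Check that vascular smooth muscle stains for Acta2, then exclude vessel-associated Acta2+ cells.
4. Classify roughly 650 cells per heart as reporter-only, Acta2-only, double-positive or negative.
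5. Calculate the fibroblast share as double-positive / (double-positive + Acta2-only). Expect almost zero, but go by your counts. Reporters can miss cells, so confirm absent overlap with a second fibroblast marker or lineage tracing.
6. Build your activation figure from fibroblast abundance and from postnb and fn1a/b expression within fibroblasts.

If you can only use your present slides, write "more interstitial Acta2+ cells of undetermined identity". Explain that such cells have been found to lack a fibroblast reporter in this model, so the increase does not demonstrate fibroblast activation. Avoid "myofibroblast-like", which implies the same identity, and do not claim that they contract or make scar. Endocardium is a possible source, but that is unproven.

The evidence is narrow, resting on single-cell expression data and first-week staining with one reporter and one nonspecific inhibitor. Recheck the overlap if you move to cryoinjury, later stages or another way of blocking regeneration.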